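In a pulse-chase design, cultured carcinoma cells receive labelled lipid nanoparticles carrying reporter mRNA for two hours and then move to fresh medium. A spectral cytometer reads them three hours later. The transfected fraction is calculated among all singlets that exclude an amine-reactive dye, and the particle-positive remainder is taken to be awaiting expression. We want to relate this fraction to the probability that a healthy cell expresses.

Suppose the particles damage a fraction d of singlets, which stay particle-bright, lose forward scatter and express essentially nothing. The dye removes damaged cells amounting to a fraction e of singlets. The live gate's damaged share is then h = (d − e)/(1 − e), so healthy-cell transfection equals the observed value divided by (1 − h).

With eFluor 450, e may be only half of d, though evidence is narrow. Measure both: back-gate the non-expressers onto scatter and confirm damage with propidium iodide/Annexin V, which catches practically all of it. Only healthy non-expressers are candidates for delay.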